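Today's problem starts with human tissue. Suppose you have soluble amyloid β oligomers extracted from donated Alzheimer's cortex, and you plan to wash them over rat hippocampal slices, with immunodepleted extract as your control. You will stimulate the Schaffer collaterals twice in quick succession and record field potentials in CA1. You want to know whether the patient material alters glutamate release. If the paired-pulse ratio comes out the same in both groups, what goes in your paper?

Image release before you write anything about it. In mouse CA3-CA1 synapses, low doses of synthetic oligomers can increase release while the standard ratio stays put. For brain extracts, you should assume neither that this masking occurs nor that the ratio is reliable. You are reading it through AMPA receptors, after all, and those can desensitize or saturate.

So watch the vesicles. Hold 300 µm slices at 35°C in ACSF containing 2 mM calcium, 1 mM magnesium, 10 µM NBQX and 50 µM APV. Load the terminals with 1,200 stimuli at 10 Hz, with 20 µM FM1-43 present from 3 minutes before the train until 2 minutes after. Wash in 0.2 mM ADVASEP-7 for 15–20 minutes. Then unload at a fixed 5 Hz, take a frame every 15 seconds, and compare half-lives. A shorter half-life means more release. Look in both directions, because release can fall at high oligomer doses.

For supporting evidence, record the ratio with both groups in 100 µM cyclothiazide, which inhibits desensitization. Give pulses 50 ms apart at 0.067 Hz, collect at least 10 stable minutes, add your extract or its control, and measure again after 30 minutes. Divide the second slope by the first. Run time-matched slices without the drug so that you can recognize drift.

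Now, labs get different results here. Cyclothiazide can raise the control ratio, lower it or do nothing, so measure yours before and 10 minutes after adding it, beside time-matched solvent controls. If it rises, ask whether the extract blunts that rise. Otherwise, leave masking by desensitization out of your discussion.

What goes in the paper, then, is the comparison of unloading half-lives between intact and depleted extract, measured without cyclothiazide. Base your claim about release on that.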